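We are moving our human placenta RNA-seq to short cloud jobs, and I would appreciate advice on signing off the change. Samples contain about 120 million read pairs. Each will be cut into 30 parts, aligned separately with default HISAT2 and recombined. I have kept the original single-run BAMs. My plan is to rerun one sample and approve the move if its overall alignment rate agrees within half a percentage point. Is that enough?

Base approval on unique reads and secondary alignments, computing 100 × (merged − unsplit) / unsplit for each against your original BAM. Alignment rate will probably move less than a tenth of a point, passing your test while reads change category.

The junctions HISAT2 picks up during a run apparently expose competing locations. Smaller parts miss some, making ambiguous reads seem unique. Anticipate roughly 10% fewer secondary alignments and 2% more unique reads, without counting that as improved accuracy. These estimates have limited support, so let your rerun decide whether the shift is acceptable.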